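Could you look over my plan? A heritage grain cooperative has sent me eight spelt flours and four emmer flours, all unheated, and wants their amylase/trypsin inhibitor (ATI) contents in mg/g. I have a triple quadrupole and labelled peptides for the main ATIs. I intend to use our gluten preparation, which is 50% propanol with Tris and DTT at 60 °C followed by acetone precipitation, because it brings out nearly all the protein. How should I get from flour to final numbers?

Change the extraction to ammonium bicarbonate, which will probably give you more ATI. These salt-soluble proteins are only a few percent of flour protein, so an excellent bulk yield can hide their loss. The propanol and acetone route tends to under-recover 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, with no compensating gain in CM types. Since spelt and emmer differ in ATI composition, it could distort your comparison too.

1. Extract 50 mg of flour twice, each time with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature.
2. Centrifuge after each round, combine the supernatants and vacuum-dry them.
3. Dissolve in equal volumes of Tris buffer (pH 8.5) and 1-propanol, then add your labelled peptides. They correct for ion suppression, but cannot account for protein left in the flour.
4. Reduce, alkylate, dry, digest overnight with trypsin and run the LC-MS/MS.
5. Inspect peptide specificity by hand, since wheat databases are redundant. Because 0.19 and 0.53 are nearly identical, use absolute calibration and subtract moles of a 0.53-specific peptide from moles of shared peptides to obtain 0.19. Include durum flour, where a strong 0.19 result would suggest misidentification.
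6. Multiply each ATI's nanomoles in the whole extract by its mass in kDa and divide by milligrams of flour to get mg/g. Sum these, and also report ATI per total protein if protein contents differ.

Laboratories do not all agree on the better extraction, so first put one spelt and one emmer through both preparations in replicate. Compare each inhibitor, especially 0.19 and 0.53. If there is a gap, assay the acetone supernatant and re-extract the residue to look for the missing protein. Name the extraction in your report, because even bicarbonate may leave some ATI behind.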